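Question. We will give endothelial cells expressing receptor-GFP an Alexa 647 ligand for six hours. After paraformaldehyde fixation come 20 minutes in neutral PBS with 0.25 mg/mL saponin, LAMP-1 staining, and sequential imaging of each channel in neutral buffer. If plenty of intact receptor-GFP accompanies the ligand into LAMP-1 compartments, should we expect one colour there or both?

Best answer. Bleed-through is the usual concern, but these well-separated labels are being imaged sequentially. A subtler issue is that your signal depends on buffer reaching an enclosed space, and an unbroken enclosure can make its contents seem unresponsive. An active plant hormone sprayed on closed buds can fail to restore fertility, possibly because it never reaches the anthers. Similarly, lysosomal GFP can stay dark in cells that are only fixed and stored at neutral pH, perhaps through trapped acidity, and so mimic recycling.

That requires intact membranes, however, and your staining procedure already opens them with saponin at neutral pH. Expect both GFP and ligand in the LAMP-1 compartments, and run the experiment as written.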